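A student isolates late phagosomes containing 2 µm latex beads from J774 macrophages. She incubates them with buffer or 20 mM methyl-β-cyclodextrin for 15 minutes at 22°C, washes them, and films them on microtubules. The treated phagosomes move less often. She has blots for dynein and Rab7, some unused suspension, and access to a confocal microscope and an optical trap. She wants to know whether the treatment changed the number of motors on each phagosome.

**1. Will dividing dynein by Rab7 answer her question?**

No. Expect cholesterol extraction to remove about half the Rab7 and flotillin while dynein stays bound. The ratio would read 1/0.5 = 2, a false doubling. She should match samples by optical density at 600 nm against a bead standard curve and report each protein separately, within the blot's linear range. Laboratories disagree about retention, so she should check hers across several doses.

**2. How could movement decline without motor loss?**

Dynein can become less clustered, which may weaken teamwork. She should immunostain it and trace confocal intensity around at least 20 phagosomes per condition, blind. An unchanged mean with a lower standard deviation along each trace suggests dispersal. Poor teamwork also predicts briefer stalls at matched force, with normal speed among moving phagosomes.

**3. Would that establish dispersal as the cause?**

No, because Rab7 leaves too. She should disperse clusters with purified lipophosphoglycan, verify that cholesterol, Rab7 and dynein remain, and retest movement. Treating dynein-coated beads in parallel checks for direct inhibition.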